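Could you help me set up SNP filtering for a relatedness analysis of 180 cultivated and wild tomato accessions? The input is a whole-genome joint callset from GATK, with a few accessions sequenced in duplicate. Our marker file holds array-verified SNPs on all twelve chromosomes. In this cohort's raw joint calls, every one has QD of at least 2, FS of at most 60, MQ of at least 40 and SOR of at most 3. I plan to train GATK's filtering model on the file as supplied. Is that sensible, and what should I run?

Yes, use the file as supplied.

A verified list needs attention when some of its markers are poorly called in the sequencing data at hand. An array confirms that a SNP exists, but says little about how your reads behave there. In tomato, removing markers that fail hard filters and slightly raising the prior gives closer agreement with a high-coverage, hard-filtered benchmark among SNPs on which filtering methods differ. The markers removed are those with QD < 2, FS > 60, MQ < 40 or SOR > 3. All of yours clear those limits in the very calls you will be filtering, so cleaning would give you back the same file.

Go ahead with ordinary variant quality score recalibration:

1. Confirm that the marker file and callset use the same reference assembly and chromosome names, and index both.
2. Run VariantRecalibrator in SNP mode on the raw joint calls, with the complete marker file as both training and truth set. A 95% prior is suitable. GATK takes it on the Phred scale, so enter 13.
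3. Use DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff as a workable set of annotations.
4. Read the log to make sure that the model was fitted, and keep the recalibration and tranches files.
5. Run ApplyVQSR in SNP mode on the raw callset with those two files and a sensitivity tranche of 99.9%. This places the cutoff so that 99.9% of the truth markers in your calls are retained. It does not state what fraction of passing calls are real.
6. Extract the passing SNPs with SelectVariants, excluding filtered records.

There is no reason to compare cleaned and uncleaned runs, since they would have identical training sets. Train once on the full file and take the passing SNPs into your relatedness analysis.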